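A hasty reader would take a high NAD+ result from a dried blood spot as excluding deficiency of that metabolite. Yet NAD+ can rise in frozen water extracts of the spots, probably because surviving enzymes make it from related compounds. The general point is that cold material can keep changing until its activity is stopped.

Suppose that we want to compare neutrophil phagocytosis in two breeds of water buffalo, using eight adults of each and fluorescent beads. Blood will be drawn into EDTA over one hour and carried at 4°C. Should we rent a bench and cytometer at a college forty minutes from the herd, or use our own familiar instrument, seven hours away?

The long journey also holds active material in the cold.

| Blood spots | Buffalo blood |
|---|---|
| Frozen extract | Chilled tube |
| Probable enzyme activity | The cells' own death programme |
| Gain of NAD+ | Suspected gain of dying cells |

We could therefore mistake differences in storage survival for differences between breeds. Solvent can stabilise an extract, but these cells must stay alive, so we have to shorten the wait.

Choose the college. Cattle neutrophils refrigerated in EDTA or acid citrate dextrose slip from about 90% viable during the first three hours to about 80% at six. Start isolation within three hours of the first bleed, alternating breeds. Because that limit is borrowed from cattle, compare immediate and three-hour buffalo tubes for phagocytosis and for annexin V and propidium iodide staining.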